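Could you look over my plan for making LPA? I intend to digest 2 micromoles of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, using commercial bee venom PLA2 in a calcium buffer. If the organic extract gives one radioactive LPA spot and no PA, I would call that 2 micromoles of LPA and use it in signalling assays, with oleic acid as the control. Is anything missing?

That film would establish neither yield nor purity. With fluorescent, ether-linked PA, such digests can contain something that migrates as monoglyceride. Your tracer would miss it, as monoglyceride lacks phosphate and any freed phosphate leaves in the aqueous wash. Oleic acid would not control for it either.

It isn't established whether this happens with diacyl PA in calcium, so set up two small unlabelled incubations, identical except that one lacks enzyme. Run the extracts together in hexane/diethyl ether/acetic acid, roughly 60:40:1, with a monoglyceride standard at the lowest amount that could affect your assays. After primuline staining, the standard must be visible and clear of the origin. Use more ether if it sits too low.

For the real batch, divide the recovered LPA's counts by the starting PA's decay-corrected specific activity instead of assuming 2 micromoles.

Then let the pilot decide. Monoglyceride in both lanes means checking your PA and handling first. If it is in the digest alone, purify by preparative TLC and stain again. If both lanes are clear, start your assays.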